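A blank cross-linking result is easily read as proof that two yeast proteins never touch. Yet the plasmid pESC-LEU carries an extra transfer RNA gene that reportedly reduces insertion of the cross-linking amino acid, by an uncertain mechanism. Unnoticed cargo in a standard material can erase a real signal.

**Exercise**

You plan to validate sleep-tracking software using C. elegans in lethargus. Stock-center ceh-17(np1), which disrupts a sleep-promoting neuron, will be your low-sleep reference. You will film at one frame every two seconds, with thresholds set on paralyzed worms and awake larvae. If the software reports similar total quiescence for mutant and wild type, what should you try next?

**Solution**

The reference is being accepted on its name, although anything else it carries also shapes the signal. The worm stock corresponds to the plasmid, and the missing sleep deficit to the missing cross-link. Its cargo includes fln-2(ot611), and this or another variant masks a deficit that appears after outcrossing. You could end up retuning software that was right.

The plasmid can be fixed by disabling one gene, but fln-2 is only a candidate, so replace the background. Genotype fln-2 in all strains and crossing males, then backcross to verified wild type, keeping np1 and discarding ot611. Record all three lines, expecting low quiescence in the outcrossed one. Have the software also test whether sleep bouts lengthen after longer motion bouts. It should find this impaired in both mutant lines.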